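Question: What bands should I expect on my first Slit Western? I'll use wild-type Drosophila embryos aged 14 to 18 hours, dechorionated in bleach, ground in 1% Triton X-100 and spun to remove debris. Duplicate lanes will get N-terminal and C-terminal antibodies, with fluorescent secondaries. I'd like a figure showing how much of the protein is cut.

Best answer: One cut makes two pieces in equal numbers, but you have an extraction between the cutting and the counting. Pieces of a secreted protein may cling to their surroundings to different degrees, and so reach the gel in unequal amounts. Your "debris" could contain C-terminal Slit, in which case one lane would suggest processing and the other would wrongly suggest none.

Expect full-length Slit and an N-terminal fragment of roughly 150 kDa. The C-terminal result is unpredictable, because labs disagree and the cause is unknown. It may be obvious at about 80 kDa, or nearly undetectable until collagenase brings it out at about 40 kDa. Check both regions, and don't treat an empty one as a measure of cleavage.

If both are empty, heat the debris in SDS and blot it. Then gently dissociate fresh embryos in M3 medium, keeping the medium to blot too. Give washed cells in 20 µL of PBS either no enzyme or 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, and compare supernatants and pellets. A band unique to the digest would suggest matrix retention. Put a percentage on your figure only if fragment and full-length protein are recovered and detected comparably.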